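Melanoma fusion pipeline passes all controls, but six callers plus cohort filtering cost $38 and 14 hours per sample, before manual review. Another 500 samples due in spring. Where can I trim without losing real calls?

I'd cut to two or three callers, starting with Arriba and STAR-Fusion, and keep the cohort filter, which is usually cheap and saves review time.

Test this on your existing output first. Pull cost and runtime per step from the logs, then find the cheapest caller combination that recovers all your confirmed fusions. Include weakly supported patient calls, since controls tend to be easy.

- Repeated alignment is probably your largest expense. Arriba and STAR-Fusion can share one STAR run with compatible references and chimeric settings, though you should confirm that the calls match separate runs.
- Reserve slower callers for ambiguous results and tumors without a BRAF, NRAS or NF1 driver, where kinase fusions are enriched.
- Match memory requests to measured use, typically 40 to 50 GB for STAR, and use spot instances with retries if you're in the cloud.
- Store the cohort background as a lookup and refresh it per batch, exempting known drivers. Count agreed calls separately from each caller's own, so one noisy caller can't make a real fusion look like a common artifact.

With three callers, start by requiring two to agree, which cuts review. With two, take the union and review shared calls first, because unanimity will cost sensitivity. Always review plausible calls involving BRAF, RAF1, ALK, ROS1, RET, MET, MAP3K8 or the NTRK genes, even from one caller.

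Before spring, run the trimmed version on about 50 previous samples, including low-purity and degraded ones. If it loses a real call, relax the filter responsible or restore the caller that found it, then freeze the versions for all 500.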